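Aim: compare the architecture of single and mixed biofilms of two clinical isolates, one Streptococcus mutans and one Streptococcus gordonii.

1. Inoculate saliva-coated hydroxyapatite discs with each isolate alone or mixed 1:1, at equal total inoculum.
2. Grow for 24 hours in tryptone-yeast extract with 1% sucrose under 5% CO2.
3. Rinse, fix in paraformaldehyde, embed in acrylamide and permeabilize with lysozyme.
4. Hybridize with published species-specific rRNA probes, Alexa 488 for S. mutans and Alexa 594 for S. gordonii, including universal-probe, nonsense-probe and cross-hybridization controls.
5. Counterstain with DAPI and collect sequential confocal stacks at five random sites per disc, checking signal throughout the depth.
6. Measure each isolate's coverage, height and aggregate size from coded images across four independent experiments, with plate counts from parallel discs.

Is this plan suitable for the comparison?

For hybridization to map a biofilm faithfully, probes must enter the cells and find enough matching rRNA. Streptococci have thick walls, S. mutans can be fairly resistant to lysozyme, and sucrose promotes dense glucan around its microcolonies. Poor access could therefore make solid aggregates look hollow or one species look scarce. Your plan would expose this, however, because affected cells would stain with DAPI while lacking universal-probe signal. The same comparison would reveal ribosome-poor cells in acidic interiors, and you are already checking signal throughout the depth.

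Published probes might also behave differently on clinical isolates than on the strains used to design them. Here, the single-species biofilms and cross-hybridization controls test binding and specificity on the only two organisms present. Hydroxyapatite can adsorb nucleic acids and contribute background near the base, but the nonsense probe would show that. Alexa 488 and Alexa 594 are well separated, so bleed-through should be minor with sequential imaging.

Processing could distort the structure, particularly if S. gordonii alone forms a looser film than S. mutans. Rinsing will remove some weakly attached cells, but adherent biofilm is what you are comparing, and fixation followed by acrylamide embedding supports it through digestion and washing. The glucan itself will be unlabeled, which would matter if you were measuring matrix volume, whereas each isolate's coverage, height and aggregate size can be measured from its cells. Chains and clumps can depress plate counts, but those counts only support the imaging. Finally, each isolate starts at half its single-species dose in the mixture, which is an ordinary consequence of holding total inoculum constant and suits a comparison of architecture.

I would go ahead as planned. The most plausible risk is uneven labeling being mistaken for a structural difference, and your existing controls are well placed to detect it. I am fairly confident that the design will give a sound comparison of these two isolates under your growth conditions.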